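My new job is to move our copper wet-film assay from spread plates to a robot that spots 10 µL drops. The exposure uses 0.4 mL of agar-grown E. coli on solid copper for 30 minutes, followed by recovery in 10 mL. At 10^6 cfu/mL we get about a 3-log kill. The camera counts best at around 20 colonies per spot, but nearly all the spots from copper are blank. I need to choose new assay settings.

The usual move would be to shorten the exposure, for fear that extra cells would soak up the copper. But that changes the very reduction I want to measure, and the fear assumes a fixed dose. With a wet film on metal, the fraction killed seems about the same from 10^5 to 10^9 cfu/mL, however I count it afterwards.

I will work backwards from the camera. Each spot samples a thousandth of the rinse, so I need 20,000 survivors. Density = survivors × 10^R / film volume, giving 5 × 10^7 cfu/mL for a log reduction R of 3. The inert controls will need a thousandfold dilution.

Growing cultures in deep-well broth would suit the robot, but liquid-grown cells are tougher on copper. Agar growth and the 30 minutes are what I most need to preserve, and the diluent will be 1/500 nutrient broth throughout.

Not every lab finds density unimportant, and the evidence is slight. My first run will cover 5 × 10^6, 5 × 10^7 and 5 × 10^8 cfu/mL from three cultures, with backup spread plates, to see whether R drifts.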